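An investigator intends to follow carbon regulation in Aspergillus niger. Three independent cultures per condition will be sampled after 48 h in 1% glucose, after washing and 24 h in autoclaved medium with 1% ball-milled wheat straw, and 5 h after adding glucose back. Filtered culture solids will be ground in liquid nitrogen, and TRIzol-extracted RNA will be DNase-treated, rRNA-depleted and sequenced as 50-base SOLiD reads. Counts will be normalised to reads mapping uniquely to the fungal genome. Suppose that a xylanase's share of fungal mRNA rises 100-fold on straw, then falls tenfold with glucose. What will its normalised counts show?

Let's write the measurement as a fraction, with xylanase reads on top and uniquely mapped fungal reads underneath. We then ask what changes between conditions besides expression.

The obvious difference is that the later samples contain straw, which gets ground with the mycelium. Could wheat RNA distort the fraction? Straw is dead, dried tissue, and this material has also been milled, autoclaved and incubated for a day with a fungus that secretes nucleases. Very little usable RNA should remain compared with that in living mycelium. Even if wheat supplied half the library, those reads would be excluded from both numerator and denominator, so we would lose depth while keeping the ratio. To bias it, wheat reads would have to map uniquely to the fungal genome in numbers comparable to the fungal reads, or pile onto this xylanase. At 50 bases, cross-mapping is largely confined to highly conserved sequences such as rRNA, so neither is plausible.

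Next, does the denominator track fungal mRNA equally well throughout? Residual fungal rRNA could enter it if depletion varies and the assembly represents the repeat only once. However, a shift from 5% to 20% of counted reads would change our ratio by only about 16%, which is small beside these effects, and masking rRNA loci removes it. Total mRNA per cell may also change on straw, but we are asking about the xylanase's share, which is what this normalisation measures. Gene length and sequence-specific library biases largely cancel because we compare the same transcript throughout.

We should see normalised counts rise about 100-fold on straw and fall about tenfold after glucose is added, giving roughly 1 to 100 to 10. The final sample therefore remains about ten times above the original glucose level. If baseline counts are low, the 100-fold estimate will be the less precise one.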